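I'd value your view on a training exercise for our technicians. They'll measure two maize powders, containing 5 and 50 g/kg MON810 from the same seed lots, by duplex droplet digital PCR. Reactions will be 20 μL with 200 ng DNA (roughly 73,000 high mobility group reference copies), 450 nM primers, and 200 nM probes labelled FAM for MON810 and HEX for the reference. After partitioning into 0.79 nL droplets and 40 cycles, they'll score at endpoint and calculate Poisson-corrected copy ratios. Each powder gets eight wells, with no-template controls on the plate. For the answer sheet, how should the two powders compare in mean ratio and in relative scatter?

Let's put the droplet occupancy up first. With 73,000 reference copies in 20 μL, a 0.79 nL droplet holds about 2.9 on average. That leaves 5 to 6% negative, or roughly 800 of 15,000 accepted droplets. We are comfortably short of saturation, and the reference count carries only about 1% error.

Most MON810 molecules will share a droplet with the reference, so could they be outcompeted? In the tube the reference is hundreds of times more abundant, but inside a droplet the contest is typically one copy against three, with separate primers and probes. Competition may lower the FAM amplitude somewhat, but we lose a count only if the droplet falls below threshold, which is unlikely after 40 cycles with working assays. Also, the reference load is the same for both powders and MON810 is nearly always present as a single copy, so any small loss would be proportionally alike and leave the comparison intact.

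Now we count the rare target. Assuming hemizygous seed, the copy ratio is roughly 0.4 to 0.5 times the mass fraction, and the shared seed lots make that factor the same for both powders. We expect roughly 150 to 180 MON810 copies per reaction at 5 g/kg, of which about 100 are read, and about 1,000 read at 50 g/kg. Relative counting error goes as one over the square root of those numbers.

For the answer sheet, the 50 g/kg powder should give about ten times the mean ratio, roughly 2 to 2.5% against 0.2 to 0.25%. The 5 g/kg powder should show about three times the relative scatter, with a well-to-well CV of roughly 10% against 3 to 4%. With eight wells each, we should accept some spread around that threefold figure, while the tenfold difference in means should be reproduced to within about 10%.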